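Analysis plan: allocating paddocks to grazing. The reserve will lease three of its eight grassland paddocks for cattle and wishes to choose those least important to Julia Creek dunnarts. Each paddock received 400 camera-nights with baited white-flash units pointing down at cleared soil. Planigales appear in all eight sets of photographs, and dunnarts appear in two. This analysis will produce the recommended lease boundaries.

Leasing the blank paddocks could put cattle on occupied habitat, because planigale photographs cannot show that dunnarts approach cameras. We will first estimate p, independent dunnart events per working camera-night on known occupied ground, and report each paddock's chance of detection as 1 − (1 − p)^400. Expect only about one in five, which would leave all six blanks inconclusive. In that case, boundaries will await box trapping, which may detect this species ten times as often. Findings elsewhere are mixed, so we will check both methods locally on occupied grids.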